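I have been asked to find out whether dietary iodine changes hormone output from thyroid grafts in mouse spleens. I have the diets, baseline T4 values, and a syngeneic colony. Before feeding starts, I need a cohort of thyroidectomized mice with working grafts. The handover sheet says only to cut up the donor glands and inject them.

My diet comparison means nothing if the grafts disappear, and fine mincing invites that. I would instinctively cut to 0.2 mm for oxygen, but splenic blood reaches grafts in about two days, so the blade is probably the greater threat. I will keep pieces at 0.7 mm and let them deform through a 20G needle's 0.6 mm bore. If spleens bleed, I will use 0.5 mm and 23G. Since experience varies among labs, I will verify follicles and T4 recovery in pilot mice at four weeks before committing the cohort.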